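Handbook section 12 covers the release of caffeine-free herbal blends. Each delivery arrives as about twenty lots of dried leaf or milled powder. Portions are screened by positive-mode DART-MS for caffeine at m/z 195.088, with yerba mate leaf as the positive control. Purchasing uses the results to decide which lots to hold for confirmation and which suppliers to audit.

1. Enclose every solid, including the control. Bare leaves in forceps can scorch and, like powders, send particles into the inlet. Lodged mate could make later lots look positive and implicate the wrong supplier.
2. With gloves on, fold a 7 cm cellulose filter paper twice into a cone. Load its tip with 10 mg of leaf or 20 mg of powder. Paper holds back debris while caffeine passes.
3. Close it by clamping alone, since glue adds background. Centre the tip on the gas axis in a 3 cm gap, using a height stop for consistency.
4. Run helium at 3 L/min for 30 seconds. Start leaves at 350 °C with a 50 V grid, and powders at 200 °C and 350 V. Exceeding 400 °C or one minute risks charring.
5. Run empty cones first and after strong positives. If caffeine appears, clean the interface and repeat the affected lots, because their signal may be carryover.
6. Confirm positives by LC-MS/MS before approaching suppliers. Use it for any numerical caffeine limit too, because this screen can miss traces.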